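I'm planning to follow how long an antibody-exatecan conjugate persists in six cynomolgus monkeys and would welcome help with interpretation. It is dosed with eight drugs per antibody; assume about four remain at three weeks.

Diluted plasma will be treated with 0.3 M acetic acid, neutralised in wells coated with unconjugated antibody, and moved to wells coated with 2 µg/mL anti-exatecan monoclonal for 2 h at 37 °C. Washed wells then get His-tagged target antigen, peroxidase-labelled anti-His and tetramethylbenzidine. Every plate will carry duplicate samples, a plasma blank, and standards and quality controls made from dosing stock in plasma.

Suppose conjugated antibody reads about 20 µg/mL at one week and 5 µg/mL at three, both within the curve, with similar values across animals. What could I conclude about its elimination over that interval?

This assay captures molecules by their payload and detects them by their antigen-binding sites, so it measures antibody that still carries exatecan and can bind its target. A fall from 20 to 5 µg/mL is two halvings in 14 days.

The standards carry eight drugs per antibody and the late samples about four, so could poorer recovery be masquerading as elimination? One accessible payload is enough for capture, and a molecule with four still offers several attachment points during a two-hour incubation. Once it is captured, its signal comes from the antigen-binding arms, which do not change in number as drug is lost. Halving the load therefore should not halve the signal. The concern would be greater if anti-exatecan were the detection reagent, or if most molecules had only one or two drugs left.

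A modest difference in capture is possible, but it would have little effect on the conclusion. As a rough illustration, if the three-week samples were recovered 20% less efficiently than the one-week samples, the corrected value would be 6.25 µg/mL and the half-life about eight days instead of seven. Explaining the whole decline would require a fourfold loss of recovery, which is implausible in this format, especially as the one-week material will already have lost some drug.

Conjugated antibody disappears from this measurement when it is cleared or loses its last payload. Partial drug loss goes largely unregistered, so the total amount of antibody-bound exatecan will fall faster than these readings do.

You can conclude that circulating conjugated antibody fell by about 75% between weeks one and three, consistently across animals. That gives an apparent half-life of about seven days over this interval, or an average elimination rate constant of roughly 0.1 per day.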